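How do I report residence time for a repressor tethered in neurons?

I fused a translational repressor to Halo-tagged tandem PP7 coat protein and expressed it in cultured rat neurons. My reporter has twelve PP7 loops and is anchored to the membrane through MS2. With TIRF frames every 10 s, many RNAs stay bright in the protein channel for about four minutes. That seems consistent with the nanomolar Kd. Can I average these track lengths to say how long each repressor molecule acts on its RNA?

**Best answer:** That average would credit one molecule with the time contributed by many. Twelve loops can stay lit through overlapping visits, and 10 s sampling hides the turnover. On a single loop, tandem PP7 coat protein exchanges in seconds despite its Kd, with a mean around 3.6 s. That figure belongs to one construct in U2OS cells, so use it only to plan your neuron pilot.

Switch to a one-loop reporter and drop the Halo ligand to about 1 nM. Expose for 100 ms, keeping the interval near a tenth of the dwell or less, initially 0.3 s. Split traces into on and off periods with hardly any gap closing, then fit the on times, accounting for the detection limit and cut-off tracks.

When protein vanishes from a visible RNA, it has usually let go. Confirm that raising the laser power changes dwell little and that a tenfold weaker loop reduces it.

To show that tethering works, use about 100 nM ligand and 2 s intervals. Report the fraction of RNAs with one or more visits lasting at least 8 s during 5 min.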